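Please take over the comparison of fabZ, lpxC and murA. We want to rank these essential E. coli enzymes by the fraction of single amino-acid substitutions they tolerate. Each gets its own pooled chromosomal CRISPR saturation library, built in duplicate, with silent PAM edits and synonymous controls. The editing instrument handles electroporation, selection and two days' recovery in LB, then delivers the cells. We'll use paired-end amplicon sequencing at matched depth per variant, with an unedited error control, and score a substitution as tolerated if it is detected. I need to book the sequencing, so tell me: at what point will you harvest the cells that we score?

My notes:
The easy answer is to pellet the cells on delivery, since two days sounds ample for lethal edits to disappear. But we score presence, and a cell that stops growing keeps its chromosome. What removes it from the data is dilution by growing neighbours, and LB saturates however long it sits. If a million edited founders become ten billion cells, that is only about thirteen doublings, and I don't know the instrument's real figure.

A null mutant also inherits working enzyme and might divide three times. That leaves it roughly a thousandfold depleted, so at a thousand reads per healthy variant it could still be detected. Worse, the residue should differ by gene. LpxC is turned over quickly by FtsH, inherited FabZ may last longer, and losing MurA causes lysis. I could end up ranking how the cells die, and matched depth wouldn't correct that.

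Would further growth lose real variants? The largest library, murA, has about 8,000 substitutions, so transferring a hundred million cells gives ample coverage even if most are unedited. Slow growers are a more serious cost. Over ten extra doublings, a variant growing at 80% of normal falls fourfold and stays visible, while an arrested one falls another thousandfold. Thirty doublings would start erasing viable mutants, so I want a short, equal passage.

Sequencing errors won't dilute away, but paired reads, the linked PAM edit and the unedited control should handle them. Donor plasmids could also supply mutant sequence, though chromosomal amplicons primed outside the homology arms exclude that.

I'll harvest after ten further doublings, diluting each delivered library a thousandfold into fresh LB and collecting when it regains its delivered density, counting generations identically for all six cultures. I'm fairly confident that clears the carryover. As a precaution, I'll sequence the delivery pellets too, to confirm that catalytic-site nulls vanish and to restrict each denominator to edits with evidence of being made. The booking should cover both timepoints.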